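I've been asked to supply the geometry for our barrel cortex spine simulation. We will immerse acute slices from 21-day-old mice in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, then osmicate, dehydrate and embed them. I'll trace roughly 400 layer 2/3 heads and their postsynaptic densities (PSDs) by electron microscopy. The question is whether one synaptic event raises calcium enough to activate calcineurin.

Concentration depends on absolute volume, so my tracings alone could mislead me. Heads prepared this way come out around a fifth narrower than high-pressure frozen ones, which could leave little more than half the volume. PSD length doesn't detectably differ, so I mustn't enlarge the whole mesh.

I'll simulate twice, first with raw values, then with head length and diameter multiplied by 1.22 and volume by 1.81, assuming equal scaling in every direction. The PSDs stay as traced.

Why the gap? Processing might shrink heads, or freezing might capture dissection swelling that fixation reverses. That is unsettled, so I can't call either size native, but I need both runs either way.

If the calcineurin answer holds, I'll report raw values. If it flips, I need our own factor, because labs get different results. I'll fix half and freeze half of the tissue from several mice and measure head areas blind. That will tell me whether preparation matters here, though not why. If the shift is consistent, I'll present both the raw and locally scaled predictions.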